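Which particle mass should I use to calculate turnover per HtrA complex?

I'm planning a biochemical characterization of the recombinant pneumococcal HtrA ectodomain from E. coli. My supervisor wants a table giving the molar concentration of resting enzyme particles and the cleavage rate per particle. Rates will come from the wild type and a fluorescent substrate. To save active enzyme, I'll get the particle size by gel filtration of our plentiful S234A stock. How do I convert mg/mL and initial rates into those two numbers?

Both numbers depend on the chains per particle, n, and you need to measure that on the wild type. This ectodomain elutes as a monomer, although most people expect an HtrA trimer. S234A purifies as hexamer plus monomer with no substrate added. Borrowing its hexamer mass for a monomeric enzyme would make your particle concentration six times too low and your rate per particle six times too high.

Set aside some wild type, verify that it is undegraded and active, and run it beside the mutant on a single calibrated column in your assay buffer. Match the loads and span your working concentrations as far as detection allows. Reinject the peaks to check for exchange between them. If a mass is unclear, determine it by light scattering or ultracentrifugation.

Then calculate as follows:

1. Divide the wild-type particle mass by the chain mass to obtain n.
2. Divide the concentration in mg/mL by the chain mass in g/mol to obtain the chain concentration in mol/L.
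3. Divide that by n to obtain the particle concentration.
4. Divide the initial rate, in mol/L per second, by the particle concentration.

Label the result as a rate per resting particle of the soluble construct. It isn't yet known whether particular substrates bring the wild type into hexamers during turnover.

You don't need to explain the mutant's extra peak to finish the table, and its origin is still unsettled. If you're curious, check for bound peptides by mass spectrometry, strip and refold the mutant, and repeat the sizing before and after supplying substrate. There is no assurance that this produces a wild-type equivalent.

Should the two profiles coincide in your conditions, the mutant stock will do for further sizing there. Otherwise, use the wild type's value alone, and with the expected monomer, fill in the table using n = 1.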